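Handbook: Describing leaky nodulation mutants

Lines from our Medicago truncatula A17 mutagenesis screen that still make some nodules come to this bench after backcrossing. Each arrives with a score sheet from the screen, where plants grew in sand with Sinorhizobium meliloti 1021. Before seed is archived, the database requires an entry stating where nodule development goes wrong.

1. Inoculate mutant and A17 with 1021 and, separately, S. medicae WSM419. The less effective 1021 can exaggerate early mutant delays without visibly slowing A17.
2. Match inoculum density and date, so that only the partner differs.
3. Count primordia, white nodules and pink nodules near days 4, 10 and 18, because totals conceal stages.
4. Test whether the gap from A17 differs between strains. Enter shared defects under the allele and label changing ones strain-dependent.
5. Check every line this way, because the precedent is only one allele.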